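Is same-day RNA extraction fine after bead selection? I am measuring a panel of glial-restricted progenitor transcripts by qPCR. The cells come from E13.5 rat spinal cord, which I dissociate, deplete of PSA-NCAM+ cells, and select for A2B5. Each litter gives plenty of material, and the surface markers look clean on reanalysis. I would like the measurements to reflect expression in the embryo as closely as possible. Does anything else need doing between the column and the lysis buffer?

Yes, same-day extraction is fine, and you need no further purification. Your tissue is spinal cord, which is where this selection was established as a way of isolating glial-restricted progenitors.

The answer would change for embryonic dorsal telencephalon. There, most A2B5+/PSA-NCAM− cells are postmitotic neurons, and repeating the selection simply collects them again. Those preparations need about a week on fibronectin/laminin in defined medium with bFGF, including two passages, so that the neurons die or fail to reattach. Applying that treatment to your cord cells would risk altering the embryonic expression you want to measure, for no expected gain.

Keep the cells cold after elution, count them, and set a few aside for your routine identity stains, including βIII-tubulin. Pellet the rest, rinse, and lyse promptly. Keep the interval from dissection to lysis similar for every litter. Then check RNA quality, include controls without reverse transcriptase, and normalize to validated reference genes. Treat each independently processed litter as one biological replicate, and describe the material as freshly isolated.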